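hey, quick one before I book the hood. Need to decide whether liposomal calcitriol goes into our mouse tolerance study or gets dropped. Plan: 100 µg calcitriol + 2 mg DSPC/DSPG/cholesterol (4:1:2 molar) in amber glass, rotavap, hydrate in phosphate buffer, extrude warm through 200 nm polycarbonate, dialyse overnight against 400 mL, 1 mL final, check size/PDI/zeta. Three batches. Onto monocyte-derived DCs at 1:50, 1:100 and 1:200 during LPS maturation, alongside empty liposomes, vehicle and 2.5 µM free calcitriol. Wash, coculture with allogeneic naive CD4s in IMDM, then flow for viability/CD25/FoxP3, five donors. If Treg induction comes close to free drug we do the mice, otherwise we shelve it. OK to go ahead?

Your dilutions give roughly 4.8, 2.4 and 1.2 µM calcitriol, which brackets the free drug nicely, but only if nearly all of it survives preparation. You are loading roughly 8 mol% into a rigid, cholesterol-rich bilayer that may accommodate it poorly. Extrusion can filter out excluded drug and adsorb more onto the membrane and supports. Dialysis then offers further surfaces and a 400-fold sink overnight, and calcitriol's three hydroxyls let it leave bilayers more readily than cholesterol does. Warm extrusion also converts some to the previtamin, which amber glass won't prevent. Size, PDI and zeta could all look fine on nearly empty liposomes.

Calcitriol works at nanomolar concentrations, so moderate losses might not show at all. Severe loss, though, could make you shelve the idea over a fixable loading problem. Equally, a few percent retention might match a saturating free-drug control and send you into mice with a badly wrong dose. Nothing in the plan distinguishes these cases.

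The other risks worry me less. DSPG liposomes can affect DCs themselves, but your empty liposomes cover that, as the vehicle does for solvent. IMDM can influence T cell differentiation through aryl hydrocarbon receptor ligands, but every arm shares it. Washing limits direct drug carryover to the T cells. CD25 and FoxP3 also rise with ordinary activation, although comparison against your controls is reasonable for a screen.

Book the hood, with one addition: measure calcitriol in each finished, dialysed batch by dissolving an aliquot in methanol and running HPLC-UV at about 265 nm against standards, then match the free and liposomal doses using that number. If recovery is very low, treat it as a loading problem before deciding on the mice. I can't predict how much you will lose, but I am fairly sure the risk is too large to rely on nominal dose.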